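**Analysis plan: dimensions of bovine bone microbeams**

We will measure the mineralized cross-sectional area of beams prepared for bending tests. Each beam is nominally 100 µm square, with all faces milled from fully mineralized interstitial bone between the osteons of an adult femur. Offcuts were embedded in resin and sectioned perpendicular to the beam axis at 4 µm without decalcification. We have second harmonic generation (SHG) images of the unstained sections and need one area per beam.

We will measure area directly from the SHG outline. That outline can misplace the mineral boundary at forming lamellar surfaces, where deep osteoid can shine more brightly than adjacent mature bone despite its sparse fibrils. Such surfaces require registration to a mineral map of the same section. Every face of these beams, however, was cut through fully mineralized interstitial bone. There is no osteoid border, so collagen and mineral end at the same place and ordinary segmentation is appropriate.

1. We will verify pixel size against a stage micrometer and confirm that each image includes the whole cross-section with surrounding resin. Saturated images will be acquired again at lower gain.

2. We will exclude folded, torn or obliquely cut sections, recording the reason for each exclusion.

3. We will estimate background from empty resin in each frame and subtract it from that image.

4. We will place the boundary where intensity falls halfway from the local bone level to the resin level. Because lamellar orientation affects brightness, we will inspect every outline to ensure that dim lamellae have been retained.

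5. We will fill osteocyte lacunae within the outline, since the mechanical calculations use gross dimensions. Area will equal the enclosed pixel count multiplied by the area of one pixel. We will also record width and depth.

6. We will repeat the segmentation at 40% and 60% of the local bone signal to show how much the result depends on the cutoff.

7. We will average the usable sections from each beam and report their spread, keeping the beam as the unit of measurement.

The resulting dimensions will go directly into the bending calculations. No separate mineral map or allowance for an osteoid band is needed.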